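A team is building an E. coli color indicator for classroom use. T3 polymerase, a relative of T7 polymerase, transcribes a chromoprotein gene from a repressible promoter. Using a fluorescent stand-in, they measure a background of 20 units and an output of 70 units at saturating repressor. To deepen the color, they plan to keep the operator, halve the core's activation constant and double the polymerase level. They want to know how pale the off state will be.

**Will the off state stay at 70?**
No. T7-family promoters leak in proportion to drive x = T/K_A, polymerase level over activation constant. Drive quadruples, so expect about 20 + 4 × 50 = 220 units, and confirm by measurement.

**Would more repressor R help?**
No. In G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with background β and maximum α, repressor shrinks only the fraction. Omitting δx wrongly predicts 20.

**Which parameters carry over?**
With m fitted from a polymerase titration, everything except K_A does. Obtain δ = (floor − β)/x once, and refit δ, K_R and n if the operator arrangement or polymerase type changes.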